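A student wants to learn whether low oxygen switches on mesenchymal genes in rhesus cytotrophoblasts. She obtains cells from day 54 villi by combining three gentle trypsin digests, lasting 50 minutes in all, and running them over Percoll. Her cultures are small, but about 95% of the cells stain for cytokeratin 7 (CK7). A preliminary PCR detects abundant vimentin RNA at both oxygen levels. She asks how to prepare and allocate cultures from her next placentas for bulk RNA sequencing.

**Question 1. Would her present cultures answer the oxygen question?**

They probably would not. In early digests, around half the cells can express both CK7 and vimentin, and their identity is unknown. If oxygen alters their survival, the changed mixture could look like gene regulation. Extra replicates would not remove that bias.

**Question 2. Which change matters most?**

She should harvest later, when cleaner and much more numerous trophoblasts tend to be released. After setting aside her three digests, she should perform five more, each with 0.2% trypsin and 30 minutes of shaking at 37 °C. She should add serum to 10% to each, pool and filter the cells, spin them on 30%/65% Percoll for 20 minutes, and plate the washed interface on collagen. Stromal carryover can stay low despite the longer exposure.

**Question 3. When can she assign cultures to treatments?**

She should first co-stain sister wells at 24 hours and confirm that (CK7-positive cells − double-positive cells) / all nuclei is at least 0.90. She can then split each placenta's late pool between oxygen levels for a paired analysis. The best starting round is not established, so she should assess the rounds individually on her first placenta.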